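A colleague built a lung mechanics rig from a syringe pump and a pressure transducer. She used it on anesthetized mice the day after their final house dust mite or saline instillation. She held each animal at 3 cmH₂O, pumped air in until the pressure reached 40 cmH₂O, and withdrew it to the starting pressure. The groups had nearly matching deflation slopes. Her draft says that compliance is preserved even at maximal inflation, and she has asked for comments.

Calling compliance preserved could overlook a loss of about one third. A loop that begins at 3 cmH₂O is a partial loop whatever pump drives it, and it typically shows a deficit of only around 6%. Reaching 40 cmH₂O does not fix that. The likely reason is that lungs at the same starting pressure can hold different amounts of air, whereas degassed lungs all begin empty.

She can keep the rig and add a terminal step in her next animals. Under deep anesthesia, she should ventilate with pure oxygen for about five minutes, then close the tracheal stopcock for about five more so that the gas is absorbed. She should then pump slowly to 40 cmH₂O and withdraw to −10 cmH₂O. After checking for leaks and correcting for gas compression in the syringe and tubing, she can calculate ΔV/ΔP on the straight part of the deflation limb, around 3–7 cmH₂O, with one window for all mice.

Until then, the draft should say that partial loops detected no difference and that full-range compliance was not measured.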